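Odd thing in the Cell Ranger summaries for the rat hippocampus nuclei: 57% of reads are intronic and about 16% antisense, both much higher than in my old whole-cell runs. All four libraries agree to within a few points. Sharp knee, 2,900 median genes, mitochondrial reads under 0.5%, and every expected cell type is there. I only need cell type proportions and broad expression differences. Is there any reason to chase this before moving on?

No, these are normal numbers for good brain nuclei, so move on. Nuclei are rich in unspliced RNA, and internal priming on A-rich stretches contributes to both intronic and antisense reads. Your sharp knee, gene counts and low mitochondrial fraction all point to clean preparations.

For the analysis:

- Keep intronic reads counted, which is the default from Cell Ranger 7. Antisense reads are already excluded.
- Do the usual doublet removal and ambient RNA check, then compare expression by pseudobulk, with animals as replicates.
- Compare proportions among these four libraries rather than with your whole-cell runs, because the two methods recover cell types differently. With so few samples, treat small shifts as tentative.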